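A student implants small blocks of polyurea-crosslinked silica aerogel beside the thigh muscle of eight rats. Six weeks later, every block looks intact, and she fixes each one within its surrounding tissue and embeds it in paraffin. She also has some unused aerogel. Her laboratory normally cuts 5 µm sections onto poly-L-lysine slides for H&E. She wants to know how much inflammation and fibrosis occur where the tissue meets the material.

This aerogel withstands paraffin processing and cutting, yet readily lifts off poly-L-lysine, silane and Superfrost slides early in staining.

**1. What would her usual procedure show?**

She should expect a block-shaped hole bordered by tissue, perhaps with remnants. It could pass for a cyst or resorption. Adherent cells may also leave with the aerogel, so she could underestimate inflammation.

**2. What should she change?**

She should mount the sections on egg albumin-coated glass, which can hold the material through H&E and coverslipping. She should cut spares, because the hard implant may take several attempts to slice evenly, and tell the scorer which coating she used.

**3. How can she tell that it worked?**

Support for albumin is thin, so she should first stain one implant section alongside a section of unused aerogel, viewing both before dewaxing and after coverslipping. Material that disappears between those inspections failed to adhere. The unused sample also shows the stain uptake, striations and dark patches that occur without any host response.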